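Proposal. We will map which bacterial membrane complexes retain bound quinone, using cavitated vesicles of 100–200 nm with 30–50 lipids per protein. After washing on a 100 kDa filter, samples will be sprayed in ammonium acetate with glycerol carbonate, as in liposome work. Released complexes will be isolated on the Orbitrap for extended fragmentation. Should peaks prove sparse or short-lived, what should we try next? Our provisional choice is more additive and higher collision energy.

Review. The fallback intensifies a treatment inherited from another material. Escalation helps when the treatment is too weak for its task. If the new material presents a smaller task but is less stable, pushing harder leaves the real difficulty untouched.

Liposome methods must disperse up to 1,000 lipids per protein, and you have roughly twentyfold fewer. Insufficient supercharger strength is therefore probably not the limit. Crowded vesicles tend to aggregate, which would fit a short-lived signal. Extra collision energy won't cure that, and it may dislodge quinone, leading you to score occupied complexes as empty.

I would move to a milder agent, in keeping with the lipid-to-protein ratio. Plain glycerol, a different compound from its carbonate, is normally removed before native MS. In these vesicles it provides enough supercharging for in-source release, and stabilises them for about two hours of spraying.

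Substitute 5% (v/v) glycerol, in 500 mM ammonium acetate at about 300 μg/mL protein. Start near −160 V desolvation and 300 °C, with only 5 V in the collision cell for surveys. That concentration hasn't been optimised, so compare against a glycerol-free portion at identical settings, and judge any adjustment by the number of resolved complexes and the lifetime of the signal.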